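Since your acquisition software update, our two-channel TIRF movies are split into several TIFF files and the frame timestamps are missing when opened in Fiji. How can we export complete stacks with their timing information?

The movies are probably being split at the 4 GB standard TIFF limit, with timestamps in metadata that Fiji's default reader skips.

1. Keep all parts and companion metadata files together, without renaming them.
2. Open the first through Plugins > Bio-Formats > Bio-Formats Importer, selecting Hyperstack and "Display OME-XML metadata". If only one part loads, tick "Group files with similar names".
3. Check the frame count and channel order, and look for per-frame DeltaT values.
4. Export from the acquisition software as OME-TIFF with BigTIFF enabled, if offered, or convert using Bio-Formats' bfconvert with the -bigtiff option.

If DeltaT is missing, enter the logged frame interval under Image > Properties, which assumes no dropped frames. Send us your software version and a short sample movie so we can check whether timestamps are being written.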